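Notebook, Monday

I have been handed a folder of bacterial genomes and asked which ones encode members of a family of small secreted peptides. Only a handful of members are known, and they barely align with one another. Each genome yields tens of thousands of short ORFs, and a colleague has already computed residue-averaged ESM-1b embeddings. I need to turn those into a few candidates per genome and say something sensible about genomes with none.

I should rank by Manhattan distance on the raw vectors, adding up the absolute coordinate differences between query and ORF and taking the lowest totals. Euclidean distance should serve about equally well.

My reflex would have been cosine, but against a background this large it can leave a true member off every shortlist. Extra queries would not save me, since they can all fail together. Perhaps the vector length that cosine throws away helps distinguish relatives from bystanders, though that is unproven.

So my first job is to find out whether my colleague scaled the embeddings to unit length. If so, I must regenerate them, or Euclidean distance will just hand me the cosine order again.

The evidence is narrow and labs disagree, so I need my own check. I will take a full genome containing a known member and see whether the other members retrieve it within the top five. A small subset could conceal a failure. That test settles my metric, and I will write "not detected" nowhere until it passes.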